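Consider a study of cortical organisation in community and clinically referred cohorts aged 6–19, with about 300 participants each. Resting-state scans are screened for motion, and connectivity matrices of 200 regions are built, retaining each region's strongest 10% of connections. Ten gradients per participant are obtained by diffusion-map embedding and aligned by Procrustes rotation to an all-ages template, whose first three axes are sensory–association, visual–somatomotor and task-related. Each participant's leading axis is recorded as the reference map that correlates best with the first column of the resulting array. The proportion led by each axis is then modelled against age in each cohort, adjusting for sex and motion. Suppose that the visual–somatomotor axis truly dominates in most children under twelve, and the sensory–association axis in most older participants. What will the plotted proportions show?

It helps to follow a young child's dominant axis through your pipeline. Strong visual–somatomotor separation enters the connectivity matrix and should survive thresholding, since it rests on strong connections within those systems. The embedding then orders gradients by eigenvalue, putting visual–somatomotor first and sensory–association perhaps second. At this point, dominance is recorded in the column order and the eigenvalues.

Procrustes rotation then finds the combination of those ten columns that best matches each template column. It is free to swap, flip and mix them. Because your template begins with sensory–association, the child's sensory–association pattern moves into column one, and the dominant visual–somatomotor pattern moves into column two. The original order is left behind in the rotation matrix and the unaligned eigenvalues, neither of which your final measure reads. Correlating the first aligned column with the reference maps therefore mostly returns the label that you put first in the template.

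Could enough of the original order survive to show the swap? That would require the child's ten gradients to contain so little sensory–association pattern that even their best combination resembled another map more. This may happen in a few noisy scans, but an axis that merely ranks second or third will be recovered easily.

Your plots will show sensory–association leading in nearly everyone at every age, with the other two axes near zero and no crossover around twelve. Both cohorts will agree because they share the same procedure, and adjusting for sex and motion cannot restore the lost information.

Instead, label each participant's first unrotated gradient by its largest absolute correlation with the reference maps. Since near-equal eigenvalues can produce mixed axes, also model the difference in variance attributable to the two axes as a continuous function of age. Those measures should reveal the transition, and you can keep the aligned gradients for comparing topography.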